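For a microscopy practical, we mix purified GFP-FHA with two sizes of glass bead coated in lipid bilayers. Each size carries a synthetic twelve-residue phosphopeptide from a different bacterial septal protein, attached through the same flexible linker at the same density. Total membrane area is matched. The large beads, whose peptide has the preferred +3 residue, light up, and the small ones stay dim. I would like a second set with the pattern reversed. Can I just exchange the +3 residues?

A hurried verdict that motif swaps cannot redirect FHA sensors would cost you the simplest suitable design. That concern belongs to whole proteins in cells, where the domain may touch a second surface or one substrate may provide most of the accessible phosphothreonine. Your beads carry only short peptides, presented alike and in matched amounts. The local sequence is therefore the sensible thing to change, and you should go ahead.

Order both peptides with their +3 residues exchanged and the phosphate installed during synthesis. Keep the linker, coupling density and membrane area as they are. Prepare the original pair alongside them, plus beads with unphosphorylated peptide to measure background.

Image all sets with identical settings at a few sensor concentrations, and compare background-subtracted rim intensities. Choose a concentration below saturation for the class, since excess sensor can light up the weaker peptide too. If the reversal is only partial, neighboring residues probably contribute, and you can exchange the whole stretch from −2 to +3. A reversed pattern can be read directly as peptide preference.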